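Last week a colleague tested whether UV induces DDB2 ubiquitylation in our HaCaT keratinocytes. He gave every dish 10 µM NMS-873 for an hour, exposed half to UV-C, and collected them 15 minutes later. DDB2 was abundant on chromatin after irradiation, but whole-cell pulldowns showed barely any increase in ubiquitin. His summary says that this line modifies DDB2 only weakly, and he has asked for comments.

The conclusion is premature because every dish was pretreated. Inhibiting p97 beforehand can stifle induced ubiquitylation just as MG132 can, probably by leaving too little ubiquitin free. DDB2 can then collect on chromatin while poorly modified.

Repeat the experiment with vehicle beside the drug, each with and without UV, using denaturing lysis and nuclease at 15 minutes. Quantify ubiquitin per recovered DDB2 relative to unirradiated vehicle. The effect is not seen in every lab, so this comparison must decide. Strong induction only with vehicle would implicate the pretreatment.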